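Does a negative test mean that an egg never contained a drug? Residues of metronidazole fall substantially during weeks of refrigeration, for reasons unknown. A late analysis can therefore miss what was present when the egg was laid.

Similarly, sparse staining needn't mean that a brain had few neurons. Thawed, unfixed tissue digests itself in a warm staining bath, probably before the stain arrives. The shared pattern is change between collection and observation.

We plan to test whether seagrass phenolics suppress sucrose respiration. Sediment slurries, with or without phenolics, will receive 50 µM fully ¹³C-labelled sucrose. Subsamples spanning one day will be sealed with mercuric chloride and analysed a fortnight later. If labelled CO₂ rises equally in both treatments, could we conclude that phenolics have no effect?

Again there is an unobserved interval, in which starting material can dwindle and products build up.

- **The interval:** refrigeration, staining, vial storage.
- **What is lost:** drug, neurons, leftover sucrose.
- **The false reading:** clean egg, sparse brain, no inhibition.

Inhibited bottles leave more sucrose in their late samples. If it is respired during storage, those vials can catch up with the controls.

Even generous mercury dosing cannot guarantee against this, so the conclusion needs more evidence. Freeze 2 ml of unpoisoned sample at −20 °C immediately at every time point, zero included, and measure the labelled sucrose left. Exclude and report vials whose excess ¹³C exceeds twelve times the sucrose lost, allowing for measurement error. Only then compare treatments.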